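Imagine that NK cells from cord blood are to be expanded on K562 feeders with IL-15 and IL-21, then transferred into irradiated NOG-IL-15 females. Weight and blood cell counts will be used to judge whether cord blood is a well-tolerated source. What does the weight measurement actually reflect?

Weight change combines the effects of irradiation and of the injected cells, so subtracting irradiation-only controls estimates the cells' contribution. That remainder still depends on culture history, since feeder-expanded human NK cells taken straight from cytokines cause transient, donor-dependent loss in these mice. Washing and 2–4 cytokine-free days prevent it without reducing engraftment. It follows that judging a source on unrested cells could blame it for the preparation. Labs' results differ, and cord blood may too, so check weight and engraftment with rested and unrested halves of one culture. Start with a wash and two days without cytokines.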